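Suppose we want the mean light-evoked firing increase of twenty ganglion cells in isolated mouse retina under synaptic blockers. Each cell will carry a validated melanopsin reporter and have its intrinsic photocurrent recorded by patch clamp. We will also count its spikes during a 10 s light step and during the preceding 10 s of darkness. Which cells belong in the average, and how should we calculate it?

A cell firing L spikes in light and D in darkness changes its rate by r = (L − D)/10 spikes per second. If membership required r > 0, photosensitive cells with unchanged firing would be excluded. Spike-based selection under blockade can undercount in red-cone mouse array recordings, where an added cone-matched test needs checking locally because labs' results differ.

Here, the reporter and photocurrent establish membership independently of r, so no spectral test is needed. Keep all twenty cells, including those with unchanged firing, and report the mean as Σr/20.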